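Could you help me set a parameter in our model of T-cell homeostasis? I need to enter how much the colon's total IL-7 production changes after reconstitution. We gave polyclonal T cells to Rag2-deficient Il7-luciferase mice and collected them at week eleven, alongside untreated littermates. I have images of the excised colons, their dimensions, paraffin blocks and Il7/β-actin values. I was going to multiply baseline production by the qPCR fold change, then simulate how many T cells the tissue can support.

Scaling production by qPCR is the customary choice, but it omits producer number and could send your parameter the wrong way. T cells consume IL-7, so the overgrown epithelium recedes and total light falls. Target and reference RNA disappear together, hiding most of that loss from qPCR. Il7/β-actin may even climb, apparently because receptor-mediated repression weakens.

I would proceed as follows.

1. Model production as producer number multiplied by output per producer.
2. Estimate relative producer number from producers per crypt, crypt density and colon area. Look for colitis too, since infiltrating cells contribute RNA.
3. Use the fold change in excised-colon light as a provisional multiplier for total production.
4. Divide that by the fold change in producer number to obtain the per-cell term. It should move in the same direction as qPCR.
5. Model consumption separately, and measure protein before trusting the predicted T-cell capacity. Neither assay reports available IL-7.

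Other groups' findings are inconsistent, so confirm step 4 in your animals and simulate across your own uncertainty range.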